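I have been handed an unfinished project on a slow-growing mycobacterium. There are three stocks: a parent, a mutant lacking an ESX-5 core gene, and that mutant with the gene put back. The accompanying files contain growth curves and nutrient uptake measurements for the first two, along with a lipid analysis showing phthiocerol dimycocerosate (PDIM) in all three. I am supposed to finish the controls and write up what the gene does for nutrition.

What bothers me is that this mutant exists. The gene should be essential unless the outer membrane leaks, so whoever isolated it may have selected an unrelated envelope fault. The PDIM result eliminates only one possible cause. Evidence for leaks with normal PDIM is sparse and their frequency is unknown, but I can test the barrier directly.

I will confirm that this is the exact parent, then run all three together, borrowing a PDIM-deficient or MspA-expressing control if I can. The complemented strain matters most, because it has the gene back along with whatever else the mutant acquired.

My probe will be ampicillin, with clavulanic acid to inhibit the native beta-lactamase. Both have periplasmic targets. I will take cultures at OD600 1.0, dilute them tenfold into 0.5% agar at 37°C and layer 10 ml on each 7H10 plate, at least three plates per strain. Each gets a disc with 200 µg ampicillin and 25 µg clavulanic acid. Outside M. marinum, I need to verify that this dose separates parent from leaky control. Once the lawns close, I will calculate π × (diameter/2)² for every zone. With no accepted cutoff, my yardsticks are the scatter and that control.

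If both derivatives are hypersensitive, I will check PE_PGRS secretion to exclude failed complementation. Restored secretion would point to a background defect. I could then claim only phenotypes that complementation reverses, in a background that may mask poor uptake.

If both resemble the parent, they pass, although I must confirm that the gene is truly inactive, and other mutations remain possible. If the mutant alone is hypersensitive, the gene is implicated, which would surprise me.

Slow growth or altered peptidoglycan can also widen zones, so I will follow up anything marginal with ethidium bromide uptake.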